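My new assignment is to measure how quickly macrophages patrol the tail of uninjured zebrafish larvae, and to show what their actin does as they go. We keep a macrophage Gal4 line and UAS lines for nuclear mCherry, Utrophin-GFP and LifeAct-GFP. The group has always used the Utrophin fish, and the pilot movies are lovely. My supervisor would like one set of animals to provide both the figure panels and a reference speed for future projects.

What I lack is a speed from cells with no actin probe in them. Anything that binds actin could change movement, and I might never see why. In fly pupal fat body cells under Lsp2-Gal4, LifeAct-GFP is the sensible choice because it has no significant effect on speed, whereas Utrophin-GFP and GMA-GFP both alter it. GMA-GFP does so without conspicuous actin defects. Our lovely movies and long habit therefore settle nothing.

That ranking covers just one cell type, stage and driver, and may partly reflect expression level. I can treat LifeAct as a candidate, but I have to test both of our lines in fish.

First, I will breed three groups with the same driver: nuclear mCherry alone, with LifeAct-GFP, and with Utrophin-GFP. The mCherry-only group is the essential one.

Second, I will film them at the same age and temperature, in the same part of the tail, at one frame interval. Longer gaps miss turns and lower the apparent speed. About 20 larvae per group seems a reasonable start, and a pilot will set the interval and movie length, since fly timings need not suit macrophages.

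Third, I will track the red nuclei automatically in every group, apply one minimum track duration, and repair bad links.

Fourth, I will calculate path length divided by duration and take a mean for each larva. Each reporter's bias is its group's speed divided by the control speed, minus one. Larvae will be the replicates for the confidence interval.

Finally, I will inspect fast confocal movies for thick bundles or unusually persistent actin. I will adopt a line only if its dynamics look normal and its interval excludes a bias as large as the effects we hope to study. Any change of insertion, driver or fluorophore will mean checking again.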